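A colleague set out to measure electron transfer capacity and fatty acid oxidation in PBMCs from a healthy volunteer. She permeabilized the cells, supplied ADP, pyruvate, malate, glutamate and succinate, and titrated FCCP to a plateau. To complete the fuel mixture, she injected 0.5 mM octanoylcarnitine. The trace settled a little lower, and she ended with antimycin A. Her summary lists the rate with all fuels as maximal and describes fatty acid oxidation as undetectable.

Both entries need revising. More fuel does not guarantee more flux: this dose of octanoylcarnitine can inhibit PBMCs that are already uncoupled on these substrates. She should report capacity as the FCCP plateau before the injection minus the rate after antimycin, and omit octanoylcarnitine from future capacity runs.

Fatty acid oxidation should be marked as not measured. A late addition on top of other fuels cannot reveal its capacity, and a fall does not establish a defect. She needs a parallel chamber without FCCP. There she should record respiration with ADP and 0.1 mM malate, add octanoylcarnitine followed by cytochrome c, and report the rise above the malate reading. If she goes on to add the other substrates and uncouple, that rate needs checking against a matching octanoylcarnitine-free run before she calls it maximal.

Only illustrative traces support the inhibition, and its mechanism is unknown. To distinguish her dip from drift, she can repeat the injection alongside a vehicle control and compare 1 − (flux after/flux before), using antimycin-corrected rates.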